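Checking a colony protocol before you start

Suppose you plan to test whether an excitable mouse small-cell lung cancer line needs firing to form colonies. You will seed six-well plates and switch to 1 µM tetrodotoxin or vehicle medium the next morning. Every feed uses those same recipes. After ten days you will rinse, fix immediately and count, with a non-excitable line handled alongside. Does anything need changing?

Most people would simply compare treated and vehicle counts, and here that is right. Removing tetrodotoxin before these cells grow can increase colonies and reverse the conclusion, but your feeds keep it present until fixation.

1. Feed as planned, because the block lasts only while the drug is there.
2. Complete all ten days, because a three-day viability reading misses the suppression.
3. Compare each line with its own vehicle wells, because the non-excitable line should not respond.

Proceed unchanged, and read suppression confined to the excitable line as evidence that firing supports growth.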